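A hasty reader, seeing a mutant DNA repair protein perform normally in a test tube, would call the mutation harmless. Yet it may fail in cells. Slightly saltier buffer can expose the defect while sparing the normal protein, possibly because the gentler buffer props up weakened contacts between proteins.

Dormant darkling beetles invite a similar error. Tossed into the air, they may seem flightless, but on a wet tile surrounded by water they take off, probably because they now have a reason to. In both cases, an undemanding test conceals something that shows only under the right pressure.

**Worked case**

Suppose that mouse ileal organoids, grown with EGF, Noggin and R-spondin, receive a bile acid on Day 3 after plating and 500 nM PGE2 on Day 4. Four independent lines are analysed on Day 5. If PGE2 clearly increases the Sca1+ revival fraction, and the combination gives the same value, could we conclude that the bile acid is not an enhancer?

The settled culture corresponds to the gentle buffer and the dry toss. The missing pressure is recent fragmentation, which activates the regenerative regulator YAP for about three days. A compound that maintains this activity without starting it would be underestimated, and might be wrongly abandoned.

The conclusion must therefore be narrower. An enhancer can work with Day 1 addition and fail entirely with Day 3 addition, as melatonin does, probably because little active YAP remains. PGE2 itself works at either age, so its success does not exclude this outcome. Report "no enhancement with Day 3 addition; untested during the early YAP-active window". Then add the bile acid on Day 1, refresh it with or without PGE2 on Day 2, and harvest on Day 3. Run age-matched vehicle controls, and include 500 µM melatonin to confirm that the schedule detects potentiation.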